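An experiment underestimates an effect whenever its control produces some of that effect too.

In research on dissociation, volunteers who watch a nature film alone in dim light become somewhat detached, possibly through passive immersion. Used as a control, the film shrinks the apparent impact of a deliberate induction such as mirror gazing.

In rats, injected vancomycin is meant to bypass gut bacteria, yet repeated doses lower microbial metabolites in blood, perhaps by arriving through bile. Oral dosing, measured against it, seems to disturb the microbes less than it does. Consider the same difficulty in a shelf-life test.

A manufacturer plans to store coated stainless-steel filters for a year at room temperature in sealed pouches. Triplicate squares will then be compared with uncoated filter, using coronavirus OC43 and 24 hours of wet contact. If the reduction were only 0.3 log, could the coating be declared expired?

Like the film and the injection, the uncoated filter is an intervention. It can lower recoverable OC43 by around 4.5 log relative to plastic in this test, so even fresh coating might score near zero, and sound stock could be discarded.

The result would therefore leave expiry unresolved. At least three plastic dishes, matched in inoculum, cover, time and recovery, are needed to separate the metal's effect from ordinary decay. Stored and fresh coatings should then be retested with 75 µL dried in a cabinet for about three hours. Provided that bare steel now agrees with plastic, a smaller reduction on stored filters indicates deterioration.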